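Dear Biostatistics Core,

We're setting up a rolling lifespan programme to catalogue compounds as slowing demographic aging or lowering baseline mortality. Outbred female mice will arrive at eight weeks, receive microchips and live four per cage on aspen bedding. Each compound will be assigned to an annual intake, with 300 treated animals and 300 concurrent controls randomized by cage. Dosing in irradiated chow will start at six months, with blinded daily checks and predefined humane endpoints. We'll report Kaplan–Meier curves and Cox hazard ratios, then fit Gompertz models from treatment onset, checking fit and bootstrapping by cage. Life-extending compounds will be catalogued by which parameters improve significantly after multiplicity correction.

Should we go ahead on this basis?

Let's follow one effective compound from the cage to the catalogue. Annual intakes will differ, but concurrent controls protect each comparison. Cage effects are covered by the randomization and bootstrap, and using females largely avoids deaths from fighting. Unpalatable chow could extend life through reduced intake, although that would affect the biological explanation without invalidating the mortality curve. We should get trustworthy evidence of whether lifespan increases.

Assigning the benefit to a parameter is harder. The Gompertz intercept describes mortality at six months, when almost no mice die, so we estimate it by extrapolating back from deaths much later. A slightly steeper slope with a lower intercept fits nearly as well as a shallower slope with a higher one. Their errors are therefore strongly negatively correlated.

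Would the same compound then earn the same label next year? A modest shift in when treated mice die could move the benefit from intercept to slope while leaving the hazard ratio almost unchanged. Different chow lots, husbandry or outbred animals could produce such a shift, and concurrent controls cannot cancel a change in the response to treatment. Since each compound gets one intake, our bootstrap never samples that variation. Even a very significant split could describe only that cohort.

We should go ahead, but list compounds simply as life-extending after their first intake. Each should then be repeated in an independent cohort and fitted separately. We classify it only if the slope and baseline effects agree in direction and approximate size, however small the first P value was.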